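# Staining endogenous APT1 in cultured cells

In paraformaldehyde-fixed human HeLa and HAP1 cells, treatment with SDS and heat reveals mainly mitochondrial staining of endogenous APT1 (LYPLA1). Expect standard Triton X-100 staining to miss the protein, although that expectation rests on bench experience. Results differ between labs, so run the check below in your own cells.

Do not tune your protocol to reproduce the familiar Golgi and plasma membrane pattern. A C-terminal mCitrine tag causes that pattern in overexpressed APT1, whereas untagged and myc-tagged APT1 appear mainly mitochondrial, with some untagged protein in the cytosol. Judge location from endogenous, untagged or myc-tagged protein.

When standard staining fails, replace the usual 5 minutes in 0.1% Triton with antigen retrieval. Fix in 3% paraformaldehyde for 20 minutes at 37°C, then quench in 50 mM ammonium chloride for 10 minutes, washing three times in PBS after each. Incubate for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0 (no temperature is established, so try room temperature). Heat the plate at 95°C for 5 minutes, keeping coverslips submerged.

Wash three times and block overnight in 0.5% BSA in PBS. Apply primary and then secondary antibodies for 30 minutes each at room temperature, washing three times after each. Use rabbit anti-APT1 (Abcam 91606) at 1:500, and mark mitochondria with an antibody from another species, such as mouse anti-TOM20.

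The mitochondrial pool is real: the staining disappears on APT1 knockdown, and APT1 is enriched in purified mitochondria. Retrieval may expose a masked epitope, but this has not been shown. It could also strip APT1 from other compartments or preferentially reveal the mitochondrial pool, exaggerating its share. To measure that share, blot fractions loaded by cell equivalents, because equal protein loading measures only enrichment.

Whether the same holds with other antibodies, with other fluorescent tags or in primary cells is not established.

To choose a method, stain control and APT1-depleted cells after either Triton or retrieval, looking for signal that disappears on depletion:

- If Triton gives it, keep Triton.
- If only retrieval does, use retrieval.
- If both do but their patterns differ, settle location by fractionation.
- If neither does, confirm expression and depletion by blot, then try another antibody.

If you cannot run this check, use retrieval with the mitochondrial marker and report the location as provisional.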